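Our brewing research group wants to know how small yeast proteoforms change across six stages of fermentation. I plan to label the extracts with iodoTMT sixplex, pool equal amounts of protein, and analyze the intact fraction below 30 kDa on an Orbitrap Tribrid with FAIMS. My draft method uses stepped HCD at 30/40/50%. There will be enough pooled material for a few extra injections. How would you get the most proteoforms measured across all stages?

Begin with two MS2 scans on each precursor, using 25% CID for identification and 80% HCD for reporters. This needs no additional sample preparation.

In small E. coli proteoforms with an eightfold channel spread, your draft settings fully quantify only around a quarter of cysteine-containing identifications, even though the ratios look right. Poor reporter release at sequencing energies is likely to blame. Two scans about double the number quantified there, for some 30% fewer identifications. In evenly pooled yeast extracts, a benefit is reasonable to expect but worth confirming with your spare material.

Inject the real pool under both schemes. For each, count the cysteine-containing proteoforms with all six reporters, and calculate their share of all cysteine-containing identifications.

If both schemes perform badly, inspect the weakest channels, the amount loaded and the labeling before continuing. If the stepped scan quantifies just as many proteoforms, keep it for its extra identifications. If the paired scans quantify more, use them for the whole fermentation series.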